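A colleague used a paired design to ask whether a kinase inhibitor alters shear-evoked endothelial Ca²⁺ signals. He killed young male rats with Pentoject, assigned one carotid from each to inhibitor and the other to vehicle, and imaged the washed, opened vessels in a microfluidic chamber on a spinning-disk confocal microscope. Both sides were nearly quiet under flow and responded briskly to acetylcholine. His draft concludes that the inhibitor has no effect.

Pairing vessels and checking viability is standard practice, but neither protects against something that silences flow signalling on both sides. Pentoject can do so despite washing, while sparing acetylcholine responses. He had almost nothing left to inhibit.

He should verify perfusion and repeat the experiment after CO₂ euthanasia, confirming that flow alone at 2–2.5 dyn/cm² activates nearly all vehicle-treated cells. Euthatal may be suitable if pentobarbital is required, but evidence is sparse, so he should first check its flow responses against CO₂ in a few rats.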